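This guidance is for comparing knockout and control clones to learn whether a protein normally regulates splicing. A matched control can fall far below the parental protein level while still showing a band and appearing functional. In BCBL-1, a B-cell line carrying about 100 or more Kaposi's sarcoma herpesvirus genomes per cell, selected Cas9-only clones express much less of the inducible viral regulator ORF57 than parental cells, yet still support lytic replication. The comparison then tests low protein against none.

Why expression falls is unknown. It is possible that a low control reveals only the most sensitive targets. The rival explanation for a missing effect is compensation by other factors, which probably sustains splicing of one known target, K8, in ORF57-knockout BCBL-1 cells. Checking the protein level cannot detect compensation.

Before interpreting a null result, induce parental, control and knockout cells together, and blot the protein against a dilution series of parental lysate, with an induction marker. Measure the unresponsive target's splicing by RT-PCR in all three. If the control is low and only parental cells splice differently from the knockout, suspect dosage; if the control matches parental levels or all three splice alike, test for compensation.

One way to induce BCBL-1 cells is with 1 mM valproic acid for 24 hours. Raw junction counts also follow transcript abundance, so express splicing as a fraction, such as percent spliced-in = 100 × inclusion/(inclusion + exclusion). Include several established targets, since one that responds does not vouch for the rest.

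For suspected dosage, the first thing to try is restoring the protein in the knockout at graded doses up to the parental level. If splicing follows dose, switch to a control near that level, using parental cells if no clone comes close. For suspected compensation, first try acute depletion in parental cells, which leaves little time for adaptation.

The usual clone comparison remains useful for finding effects: in BCBL-1, even a low control reveals real splicing changes of about twofold. A null result supports little influence under the tested conditions when the control matches parental expression, known targets respond and acute depletion agrees.

The shortfall is established for ORF57 in induced Cas9-only BCBL-1 clones. With host genes, other lines or induction conditions, unselected pools or clones made without Cas9, take the cheap precaution of including parental cells anyway. By default, measure protein and splicing against parental cells first, and reserve new clones, rescue and depletion for null results on which your conclusion depends.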